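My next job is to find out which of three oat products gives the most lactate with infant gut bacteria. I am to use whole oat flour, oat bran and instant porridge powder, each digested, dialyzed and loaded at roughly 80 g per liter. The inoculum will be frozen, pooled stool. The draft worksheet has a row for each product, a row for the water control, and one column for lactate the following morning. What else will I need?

A quick answer from that worksheet could crown whichever oat started with the most lactate. Dialyzed powders often yield cultures with unequal acids at the outset, most likely brought in with the digests, and taking away water's morning value leaves that inequality intact. Lactate does rise with oat flour, but I need the size of the rise.

I'll add a column for samples drawn the moment each vessel is inoculated. My first pass will be morning minus starting lactate, less the same change in water. I'll compare the products on that net gain and show their baselines.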